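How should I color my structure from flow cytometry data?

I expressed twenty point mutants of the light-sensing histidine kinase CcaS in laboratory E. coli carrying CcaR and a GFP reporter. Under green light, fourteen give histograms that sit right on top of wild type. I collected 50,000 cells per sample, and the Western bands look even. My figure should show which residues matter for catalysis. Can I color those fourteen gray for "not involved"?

Best answer: Make the gray legend read "sufficient for reporter control; kinase contribution undetermined." Your cytometer sees the end of a pathway, and a fraction of normal kinase activity may already give maximal GFP. Neither a million more events nor perfect Western bands would exclude that.

For a figure about catalysis, purify those fourteen and assay autophosphorylation under green light with [γ-32P]ATP. Run wild type and a phosphoacceptor His-to-Ala control alongside, at equal protein, at least three times. Choose early times from the linear part of a wild-type time course, because slow enzymes catch up later. After SDS-PAGE, divide the background-corrected autoradiograph signal by the Coomassie signal. Relative activity is the mutant's slope over time divided by wild type's.

Color a residue as important if its confidence interval lies below a cutoff set outside wild-type preparation variability, say an arbitrary 50%. Check weak variants for aggregation by gel filtration.

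Cytometry alone would do if known weak variants showed that GFP tracks activity across the relevant range. Reducing expression might help, but it's unproven and needs that same check.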